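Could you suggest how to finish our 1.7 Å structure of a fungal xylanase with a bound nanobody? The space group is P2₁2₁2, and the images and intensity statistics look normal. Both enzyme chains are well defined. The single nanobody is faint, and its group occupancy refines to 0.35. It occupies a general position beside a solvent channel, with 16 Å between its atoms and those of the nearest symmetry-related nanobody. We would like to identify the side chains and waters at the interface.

Build the nanobody in your present cell and refine it as an ordinary partially occupied chain.

An occupancy near one-third calls for more when the molecule overlaps its own symmetry mate. Two sets of density then share the same space, and it helps to separate them by rebuilding at full occupancy in a temporary tripled cell. Your nearest nanobody mate is 16 Å away, so the density is weak but belongs to one molecule. A supercell would have nothing to separate and would add model bias.

Finish the enzyme chains first. Then lower the 2mFo−DFc contour around the nanobody, starting near 0.5σ, and fit it in Coot with help from the difference map. Refine one occupancy for the whole chain, and check that its interface B factors are reasonable beside the enzyme's, since occupancy and B are correlated. Add waters only where density and hydrogen bonding agree, remembering that some may belong to sites lacking the nanobody. Confirm important contacts with an omit map, validate rotamers and R-free, and deposit as usual.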